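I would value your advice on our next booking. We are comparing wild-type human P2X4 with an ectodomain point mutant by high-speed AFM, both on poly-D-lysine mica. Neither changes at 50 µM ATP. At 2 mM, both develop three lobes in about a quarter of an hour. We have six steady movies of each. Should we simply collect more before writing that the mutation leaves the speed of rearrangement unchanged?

Calling the two equally fast could hide a real difference, because the coating may be setting the pace for both. P2X4 can rearrange within seconds, so needing millimolar ATP and many minutes points first to the support. More of the same movies would repeat that bias.

Spend the booking on loosely adsorbed receptors. Give freshly cleaved, uncoated mica 30 minutes at room temperature under 1 M KCl and 10 mM Tris-HCl, pH 8.0. Exchange into calcium-free Tris-buffered saline at pH 7.4, let the protein settle for half an hour, and wash lightly. Add 200 µM caged ATP, shielded from light, and use the same calibrated flash for both variants. Begin scanning beforehand at two frames per second.

Your movies will look less steady. Follow each receptor, then align and average roughly ten per variant at each delay after the flash, including those without lobes. Check individual particles, a flash without caged ATP, and recovery after washout.

Polylysine's role is likely but unproven, so also run one coated sample with identical buffer and uncaging.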